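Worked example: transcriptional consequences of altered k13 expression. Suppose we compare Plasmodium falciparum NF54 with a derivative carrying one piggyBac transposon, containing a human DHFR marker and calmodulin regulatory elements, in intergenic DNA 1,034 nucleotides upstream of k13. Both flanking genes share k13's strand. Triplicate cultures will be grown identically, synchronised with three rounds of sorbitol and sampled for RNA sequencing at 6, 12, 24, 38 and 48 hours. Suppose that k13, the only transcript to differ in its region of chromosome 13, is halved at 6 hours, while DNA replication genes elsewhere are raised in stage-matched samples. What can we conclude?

From the parasite's position, the insertion places an active transcription unit in a compact stretch of regulatory DNA. Its calmodulin elements could drive or disturb a neighbour as well as k13. To explain the distant changes that way, however, a neighbouring transcript would have to change appreciably. The sequencing measures those genes across the cycle and finds only k13 altered, so this explanation has little support.

The parasite also experiences repeated sorbitol treatments, which destroy mature stages while sparing rings, and then continues developing between harvests. Replication genes rise steeply as it approaches schizogony, so a lead of a few hours or surviving older parasites could mimic induction. Both lines receive the same three treatments, however, and the increase occurs in stage-matched samples. A timing difference large enough to explain it should also shift many other stage-specific transcripts and be evident during matching.

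Finally, the mutant makes human DHFR. With identical culture conditions, neither line experiences a separate antifolate challenge, and extra DHFR is unlikely by itself to raise a whole replication programme.

The reasonable conclusion is that the insertion selectively disturbs k13 expression within its region, halving the transcript in early rings, and that this is accompanied by increased expression of DNA replication genes. Altered k13 regulation is the likeliest cause. The result does not show that K13 directly controls those genes or that DNA synthesis itself increases. Restoring normal k13 expression would confirm the attribution and exclude an unrelated change in this clone.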